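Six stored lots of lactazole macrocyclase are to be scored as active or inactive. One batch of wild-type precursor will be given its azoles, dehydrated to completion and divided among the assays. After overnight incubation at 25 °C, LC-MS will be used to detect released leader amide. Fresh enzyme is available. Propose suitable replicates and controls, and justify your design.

Model answer: Preparing the substrate involves pushing a reaction to its limit, which can bring side reactions into play. In furnace analysis of fluorine, for instance, heating beyond what forms the measured molecule worsens interference. Here, exhaustive dehydration without macrocyclase converts all five free serines despite the azoles, so the main macrocycle will be 18 Da lighter than native.

To mislead us, however, that change must reach the readout. The overdehydrated peptide still cyclizes, and its extra dehydration lies in the core, so the leader amide released is identical. An active lot will still score as active.

Use the single batch as planned. Test the six lots, fresh enzyme and a no-enzyme blank in triplicate, making 24 reactions. Provided that the fresh enzyme works, call a lot active when its leader signal consistently exceeds the blank.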